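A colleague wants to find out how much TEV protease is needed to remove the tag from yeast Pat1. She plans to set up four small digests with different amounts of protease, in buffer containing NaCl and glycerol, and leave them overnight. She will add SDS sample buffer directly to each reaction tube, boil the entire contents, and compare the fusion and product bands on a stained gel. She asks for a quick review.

The plan is sound for this question. Pat1 can condense once its tag is removed, and that matters when someone needs soluble, active protein afterward. In that situation, salt and glycerol are unreliable remedies, and it is worth titrating arginine while the condensates are fresh, because day-old ones need more.

Here, each whole reaction is boiled in SDS in its own tube. That treatment denatures and solubilizes the protein whether or not it was in droplets, and no pellet is discarded beforehand. The gel will therefore represent all of the Pat1, and no native protein has to be recovered. An additive screen would contribute nothing to this readout.

She should include a sample without protease and a lane of protease alone, load equal fractions of the digests, and choose a gel percentage that separates the fusion from cleaved Pat1. Loss of the fusion band, together with the appearance of Pat1 and free tag, will show cleavage. She can go ahead as written and pick the smallest amount of protease that gives essentially complete cutting.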